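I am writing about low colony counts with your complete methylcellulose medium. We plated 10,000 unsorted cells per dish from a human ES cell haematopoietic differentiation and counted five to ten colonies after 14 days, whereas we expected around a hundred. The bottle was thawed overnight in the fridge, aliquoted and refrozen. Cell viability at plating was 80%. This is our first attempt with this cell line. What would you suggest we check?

The likeliest explanation is that your sample contained fewer progenitors than expected. Five to ten colonies per 10,000 unsorted cells is plausible for an unoptimised ES line. Thawing overnight in the fridge and refreezing once as aliquots is correct, provided the bottle was shaken thoroughly before dispensing, and 80% viability would not explain the shortfall.

Please check CD34, CD43 and CD45 by flow cytometry, and try two or three harvest days, since colony-forming activity can peak briefly. Collect both floating and gently dissociated cells. Plate duplicates at 10,000, 30,000 and 100,000 viable cells per 35 mm dish, or 1,000 to 5,000 if CD34-enriched.

Drying or uneven dispensing is the next possibility. Add 0.3 ml of cells to 3 ml of medium, vortex, and dispense 1.1 ml per dish using a syringe and blunt 16-gauge needle. Keep an open water dish alongside. Confirm that your formulation contains EPO, and look on days 7 to 10 too, as primitive erythroid colonies can fade by day 14.

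The quickest way to test the medium is to plate about 500 cord blood CD34+ cells in parallel, which should give dozens of colonies. If they grow well, concentrate on the differentiation. If they also fail, send us the lot number, storage details and dish photographs so we can investigate.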